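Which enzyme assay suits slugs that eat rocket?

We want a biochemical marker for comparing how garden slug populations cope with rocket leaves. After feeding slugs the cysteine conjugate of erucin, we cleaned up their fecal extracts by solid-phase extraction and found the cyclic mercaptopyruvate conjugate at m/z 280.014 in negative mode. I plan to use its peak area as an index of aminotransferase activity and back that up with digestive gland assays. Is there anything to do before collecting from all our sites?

Inject a fresh extract that has never touched a cartridge, and look for an earlier reversed-phase peak at m/z 279.030. Include slugs on a precursor-free diet as controls. That mass fits the 4-amino analogue, which keeps the cysteine nitrogen and may become your hydroxy compound during extraction. Your index could then reflect sample handling and a different enzyme family.

Compare the same extract before and after cleanup, watching for 279 to shrink as 280 grows. Next, feed conjugate made from [¹³C₃,¹⁵N]cysteine. Nitrogen retention adds four daltons to the amino form, while the hydroxy form gains three. Both will appear at nominal 283, so tell them apart chromatographically.

If the nitrogen remains, investigate enzymes that oxidize amino groups, and report that hydroxy peak areas may include converted precursor. Either way, follow both products in gland extracts while withholding oxygen or keto acid. An aminotransferase assay makes sense if the keto acid is required and neither fresh samples nor short incubations contain the amino form.

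This conversion is documented only for sulforaphane in one beetle species, so these checks must establish whether it applies to slugs.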